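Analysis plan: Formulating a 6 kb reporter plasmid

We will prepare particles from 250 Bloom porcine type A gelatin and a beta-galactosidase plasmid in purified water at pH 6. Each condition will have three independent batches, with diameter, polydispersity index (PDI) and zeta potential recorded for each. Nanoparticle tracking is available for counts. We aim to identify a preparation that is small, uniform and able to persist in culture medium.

Gelatin dissolved at 55 °C will be cooled to 37 °C before it contacts DNA, and the temperature of both solutions will be logged. Skipping this wait is expected to more than double diameter and sharply raise PDI, which could obscure a useful formulation.

Plasmid at 100 µg/mL and 37 °C will be added to equal volumes of 2, 3, 5, 7 and 10 mg/mL gelatin, with one minute of maximum vortexing. We will plot size and PDI against zeta potential and select a slightly charged formulation near 150–200 nm and PDI 0.2. We will not interpolate, since aggregation peaks around neutrality.

Because the temperature guidance rests on a different gelatin at one ratio, we will verify it at 23, 37 and 55 °C, analysing each separately.

After assembly, half of each selected batch will undergo four stabilizing cycles (55 °C for 30 minutes, 0 °C for 5 minutes) in place of chemical crosslinking. The benefit is not firmly established, so we will compare retention between halves, calculated as the count after four hours in 37 °C medium divided by the starting count.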